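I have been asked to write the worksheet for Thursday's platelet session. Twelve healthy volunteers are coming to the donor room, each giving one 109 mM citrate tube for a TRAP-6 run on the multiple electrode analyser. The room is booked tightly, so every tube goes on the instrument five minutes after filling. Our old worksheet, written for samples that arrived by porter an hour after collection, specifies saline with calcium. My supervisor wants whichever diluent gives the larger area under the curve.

Copying the old sheet is tempting, but it was written for hour-old blood. Calcium boosts aggregation in rested citrate samples. At five minutes I should expect that mixture to deliver only about 70% of its eventual TRAP response, whereas saline alone has no such lag and probably wins.

So Thursday's sheet will specify calcium-free 154 mM NaCl. I will warm 300 µL, add 300 µL of blood, allow three minutes at 37 °C, then start a six-minute recording with 20 µL of 1 mM TRAP-6. There will be boxes for draw time and test time. The version containing 3 mM CaCl₂ stays on the porter sheet, for delays of 30–120 minutes.

The apparent reversal rests on little evidence, so I will have the first several volunteers' blood run both ways, immediately and again at half an hour. A mean paired difference with a confidence interval at each time will show whether it holds here. If we slip to fifteen minutes, I cannot assume either diluent is better without testing that delay too.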